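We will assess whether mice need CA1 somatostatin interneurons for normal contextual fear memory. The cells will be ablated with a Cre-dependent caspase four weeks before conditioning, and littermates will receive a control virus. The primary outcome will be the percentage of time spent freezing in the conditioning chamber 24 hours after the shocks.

**Rationale.** The conventional analysis compares groups on a single recall test, which can overlook stored fear if a manipulation is present during shocks and absent afterward. Temporarily silencing these cells in mice leaves an association that shows itself when they are silenced again. Because laboratories differ in what they find, such designs warrant their own OFF-ON-OFF check in counterbalanced training and novel contexts. Our cells, however, will be equally absent at conditioning and recall. There is no training state to restore, so the conventional test applies.

**Measurements.** A scorer blind to group will measure freezing before the first shock and during the first 3 minutes of recall. We will also assess locomotion and shock reactivity, and confirm cell loss histologically using criteria fixed in advance.

**Interpretation.** Reduced freezing with normal movement and shock responses will be reported as impaired contextual fear memory. A permanent lesion spans learning, consolidation and retrieval, so we will not assign the deficit to one stage.

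**Primary comparison.** With the mouse as the unit, we will run one recall session and report the group difference with its 95% confidence interval.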